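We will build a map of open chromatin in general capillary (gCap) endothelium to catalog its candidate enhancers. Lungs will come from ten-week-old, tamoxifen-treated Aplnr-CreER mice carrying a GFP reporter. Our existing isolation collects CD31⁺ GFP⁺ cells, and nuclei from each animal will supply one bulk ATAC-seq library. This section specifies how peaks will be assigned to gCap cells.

Peak assignment will depend on validating the input cells. Roughly 4% of the cells this driver labels in tissue lie in arteries and veins, and their open chromatin could produce small peaks resembling weak gCap enhancers. That percentage is not a measure of sort purity, which is unknown, and imaging may overlook the finest vessels.

Within live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets, we will exclude CD157⁺ cells to reduce venous carryover and select Kit-high cells to favor gCap identity. Both antibodies are candidates requiring validation. After setting boundaries with fluorescence-minus-one controls, we will extract pilot RNA from the parent, retained and rejected fractions.

Acceptance requires depletion of markers not used for sorting, namely venous Slc6a2 and Amigo2 and arterial Gja5, with Aplnr preserved. Gates will be narrowed until depletion levels off or nuclei become limiting. Signal at Gpihbp1 will not count as evidence of purity, because labeled venules also express it.

If the fractions do not separate, we will release the map as open chromatin of gCap-enriched Aplnr-lineage endothelium.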